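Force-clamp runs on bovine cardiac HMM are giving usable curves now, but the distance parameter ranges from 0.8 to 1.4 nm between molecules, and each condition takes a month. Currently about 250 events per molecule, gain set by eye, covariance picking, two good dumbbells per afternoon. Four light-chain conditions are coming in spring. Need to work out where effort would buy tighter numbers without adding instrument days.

The best return is probably a joint fit and a wider force range, because much of that spread could be sampling noise. The error on d is roughly kBT divided by the product of the force standard deviation and the square root of the event count. With 250 events and a 1.5 to 2 pN standard deviation, that gives about 0.15 nm, enough to explain 0.8 to 1.4.

First I'd simulate the existing molecules with one shared d, using their actual forces and dead times. If the scatter matches, I can fit each condition jointly by maximum likelihood with a dead-time correction, bootstrapping over molecules. Ten molecules should give a standard error near 0.05 nm, making differences of about 0.2 nm detectable.

At the rig, I'd replace gain by eye with a fixed step-response time for every dumbbell, standardize pretension, and collect more events at both force extremes. Widening the force spread by 40% is worth doubling the events.

If the real scatter exceeds the simulation, I'll plot d against response time, pretension and day, and test the picker on synthetic events. I'll check real traces too, since brief covariance rises under isometric feedback can split attachments and lower d. If that's happening, I'll merge across gaps shorter than twice the covariance window where motor bead force doesn't return to baseline, then filter, measure and fit again. Any remaining variation would favor more molecules over longer recordings. In spring, I'll interleave the four conditions so that drift can't pass for a light-chain effect.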